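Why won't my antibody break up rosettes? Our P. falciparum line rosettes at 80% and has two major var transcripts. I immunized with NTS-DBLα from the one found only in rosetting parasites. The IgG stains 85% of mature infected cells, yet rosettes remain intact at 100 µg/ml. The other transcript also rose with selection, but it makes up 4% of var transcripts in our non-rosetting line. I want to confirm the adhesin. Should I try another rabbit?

Start on the other variant before repeating that immunization. Yours may be a passenger sharing the cell surface with the adhesin. Selection would enrich both, so neither uniqueness nor 85% staining proves function, and 4% in the control line doesn't disqualify the rival.

Express both NTS-DBLα regions and, separately, their adjacent CIDRs. Put each on uninfected erythrocytes at 100 µg/ml for an hour on ice and read binding by flow, with established positive and negative domains. This matters because antibodies against a true adhesin sometimes fail to block. If your first variant doesn't bind either, it is probably a passenger.

Meanwhile, raise IgG against the second. Titrate both IgGs and an irrelevant-variant control from 0.1 to 100 µg/ml on rosettes for an hour at 37°C, and stain both lines. Accept the variant that stains, binds and is blocked.

If the new IgG stains 80%, at least 65% of cells react with both. Evidence for co-display is sparse, so check with CIDR antibodies, cross-adsorption and two-color staining.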